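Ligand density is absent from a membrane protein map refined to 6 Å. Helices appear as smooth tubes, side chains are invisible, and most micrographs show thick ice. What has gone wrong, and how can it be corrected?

At 6 Å you wouldn't expect to see a small ligand, so it may well be bound. You need roughly 3.5 Å or better, and thick ice is the likeliest limit.

- Reprocess using only the thinnest micrographs, with CTF fits better than about 4 Å, though you'll probably need new grids.
- Blot a few seconds longer, check the glow discharge, and minimise excess detergent. Select holes by ice thickness and use an energy filter.
- Keep ligand at ten times its Kd or more, and in excess over protein.

If thin ice still gives 6 Å, check for preferred orientation and poor alignment. Tilting helps the former, while a Fab or other rigid marker helps with small or featureless proteins.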